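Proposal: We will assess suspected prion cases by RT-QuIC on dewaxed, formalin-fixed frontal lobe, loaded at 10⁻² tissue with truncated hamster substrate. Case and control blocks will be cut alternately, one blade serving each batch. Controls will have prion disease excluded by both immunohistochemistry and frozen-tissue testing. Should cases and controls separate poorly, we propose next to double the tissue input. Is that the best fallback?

Review: Undiagnosed disease among controls is the obvious concern, but two independent tests adequately exclude it.

The fallback assumes that poor separation means too little signal. Groups also overlap when the negatives come up, and then driving the assay harder may only strengthen the wrong responses.

That is the likelier trouble with dewaxed brain at 10⁻² or 10⁻³, where inhibition matters less than spurious reactions. Their occurrence differs among laboratories, and whether carry-over accounts for that is unresolved. Your alternating cuts certainly give it an opportunity. You could end up miscalling patients or abandoning a usable test.

First recut reactive controls, using separate new blades to deface and to sample, and adopt that practice for all blocks. Rehomogenising old sections is insufficient, because carry-over can recur where random reactions may fade. Do this before changing the dilution, since diluting unnecessarily loses weak cases. Next, titrate known positives from 10⁻² to 10⁻⁸ with dozens of matched negatives. Commit to the single dilution that separates them best, taking 10⁻⁴ tissue (1:1,000 of 10% homogenate) as the starting point, and set the threshold there at the negative mean plus five standard deviations.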